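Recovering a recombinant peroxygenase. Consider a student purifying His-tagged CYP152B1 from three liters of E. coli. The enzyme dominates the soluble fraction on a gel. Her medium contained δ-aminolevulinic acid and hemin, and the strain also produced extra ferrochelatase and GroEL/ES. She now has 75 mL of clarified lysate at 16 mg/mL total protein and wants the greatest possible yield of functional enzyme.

Strong expression can outrun heme insertion even in supplemented cells, so immediate chromatography may deliver about half apoprotein. Fortunately, much of this still accepts heme after lysis. The lysate should first be incubated for 16 hours with hemin:

Hemin (mg) = 0.02 × total protein (mg/mL) × volume (mL).

Here she needs 24 mg. Centrifugation, Ni-NTA and desalting follow. Occupancy should approach 75%, with around 50% more holoenzyme recovered. Because support comes from few enzymes, she should verify occupancy and total activity against an untreated sample.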